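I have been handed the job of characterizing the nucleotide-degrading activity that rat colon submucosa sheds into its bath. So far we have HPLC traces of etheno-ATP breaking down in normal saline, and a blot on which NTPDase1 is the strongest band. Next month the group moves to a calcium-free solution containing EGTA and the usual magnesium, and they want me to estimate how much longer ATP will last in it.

I must run ATP and ADP as separate substrates, each in normal saline and in magnesium with EGTA, using one enzyme pool collected in normal saline. NTPDase1 accepts either ion, which suggests mild slowing, but the strongest band can predict the wrong direction. In the mixture released from bladder lamina propria, this switch speeds ATP hydrolysis and blocks ADP hydrolysis, so ADP accumulates. Other labs' results are mixed, so I need to check colon directly. I will compare full time courses for each substrate before promising that ATP lasts any longer.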